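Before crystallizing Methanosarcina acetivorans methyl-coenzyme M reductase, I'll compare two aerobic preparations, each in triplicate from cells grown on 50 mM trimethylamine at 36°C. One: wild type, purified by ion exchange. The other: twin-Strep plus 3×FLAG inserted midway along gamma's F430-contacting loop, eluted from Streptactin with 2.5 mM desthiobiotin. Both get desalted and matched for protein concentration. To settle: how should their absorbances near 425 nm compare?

Consider what a newly made gamma chain has to do. It must fold and pack against alpha and beta to enclose F430, which is held noncovalently deep in the complex. Yours carries roughly 50 to 60 extra residues, many charged, in a loop that helps form that pocket. A terminal tag could trail into solvent, but this one will probably displace the contacts or obstruct assembly. Streptactin then captures the chain whether or not it holds cofactor, and loosely bound F430 escapes during washing and desalting.

Air exposure matters much less. Both enzymes end up largely in inactive Ni(II) states, whose F430 still absorbs near 425 nm.

Because the enzyme is essential, growth on trimethylamine would imply substantial cofactor binding in vivo if tagged gamma were the only copy. If native gamma remains, growth offers no such reassurance.

I expect the tagged preparation to absorb distinctly less at 425 nm for equal protein, possibly with little F430 peak at all. Before crystallizing, compare A425/A280, extracted F430 and subunit composition after size exclusion. If these confirm the loss, move the tag to an exposed terminus or use the untagged enzyme.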